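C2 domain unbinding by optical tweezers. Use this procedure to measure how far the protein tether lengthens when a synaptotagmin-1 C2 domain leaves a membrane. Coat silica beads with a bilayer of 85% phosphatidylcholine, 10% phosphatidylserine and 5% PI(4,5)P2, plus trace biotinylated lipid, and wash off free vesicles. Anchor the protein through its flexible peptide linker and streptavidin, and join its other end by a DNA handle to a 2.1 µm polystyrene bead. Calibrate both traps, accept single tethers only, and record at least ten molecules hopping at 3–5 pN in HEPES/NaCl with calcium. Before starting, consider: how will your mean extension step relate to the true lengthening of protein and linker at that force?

Let's draw what the instrument sees, which is two bead positions. Between them we have bilayer, streptavidin, linker, protein and DNA. While the C2 domain is bound, force passes through it into the membrane and bypasses the linker. When it lets go, the linker takes the load and the beads separate. Anything else enters the step only if its length changes between those states.

Could the bilayer lift and add length? A floppy free membrane can deform at a few piconewtons, but ours adheres to silica and has little spare area once excess vesicles are removed. With a rough bending stiffness of 80 pN·nm and an effective adhesion cost of 0.1 pN/nm or more, drawing a tube takes roughly 25 pN or more, well above our 3–5 pN. We would need several nanometres of state-dependent deformation to matter, whereas we expect around a nanometre or less, partly shared by both states. If the domain never bound, we should see a smooth force-extension curve, since neither this membrane nor the DNA has an obvious reason to hop between two fixed levels.

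Could the DNA hide some length? At equal force its extension cancels exactly. At fixed trap separation, however, unbinding lowers the force and the handle recoils, which can appreciably shrink the raw jump. Our calibrated traps give us the force in each state, so we handle this in the usual way, by reading the gap between the bound and unbound force-extension branches at the same force.

Measured that way, our mean step should match the true lengthening of the protein-linker tether along the pulling axis, within calibration error and without appreciable inflation from the bilayer. It will be well below the linker's contour length, because a peptide is only partly stretched at these forces.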